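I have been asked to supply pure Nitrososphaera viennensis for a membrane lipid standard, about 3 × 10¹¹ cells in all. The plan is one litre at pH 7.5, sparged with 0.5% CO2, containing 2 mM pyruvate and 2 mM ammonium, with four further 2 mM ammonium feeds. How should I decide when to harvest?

The obvious worry is that sparging strips CO2, but the gas already supplies it. What catches my eye is that the fuel gets replenished and nothing else does. Growth then stops at whichever support runs out, however well fed things look. Early-weaned mouse pups given only recovery gel end up underweight, possibly because it lacks protein and vitamins.

My scarce item would probably be pyruvate, which is consumed clearing peroxide as ammonia is oxidized. Cells can plateau while nitrite keeps rising, so timing the harvest by nitrite could leave me with roughly 60% of the order.

Pyruvate must be at least half the cumulative ammonium, feeds included, so I'll provide 5 mM in total. I'll calibrate cells against nitrite early, keep counting late, and harvest on a count, leaving a margin for recovery losses.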